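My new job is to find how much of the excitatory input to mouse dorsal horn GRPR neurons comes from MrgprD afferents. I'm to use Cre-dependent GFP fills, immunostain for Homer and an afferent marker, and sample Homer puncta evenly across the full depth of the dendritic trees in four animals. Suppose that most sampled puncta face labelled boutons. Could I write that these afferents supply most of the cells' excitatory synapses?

The obvious objection is that sampling inside an afferent's termination band inflates its share, but I'll be covering the whole tree. Still, even coverage of space only gives me a fair sample of what I can see. If a marker picks out just some of the structures on a given cell type, a majority of the visible ones could be a minority of the whole.

And Homer does show only part of the picture on GRPR neurons. Lots of their excitatory synapses stain feebly or scarcely at all, while others close by are bright and Homer1 mRNA is at normal levels. With no known cause, I can't assume that the faint ones are spread equally among inputs. If they mainly belong to other sources, I'd exaggerate the MrgprD contribution. If they mainly belong to MrgprD axons, I'd undersell it. My sentence would hold only for Homer-detectable synapses.

For the broader claim, I need to sample Cre-dependent PSD95-tagRFP puncta. I'll put about 5 × 10⁹ genome copies of that vector and 2.6 × 10⁸ of the GFP vector in each 300 nl injection, then allow around 18 days. Some sections will get Homer too, so I can estimate what it misses. On dendrites with both labels, I'll pick red puncta with the afferent channel off, switch it on, and divide the apposed puncta by all those picked.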